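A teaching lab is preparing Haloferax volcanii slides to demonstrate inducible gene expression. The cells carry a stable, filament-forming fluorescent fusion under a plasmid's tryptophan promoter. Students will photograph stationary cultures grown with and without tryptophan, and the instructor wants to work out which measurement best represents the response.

When growth stops, stable protein from promoter leak is no longer diluted. Assembly concentrates it into visible spots. Once a cell scores positive, extra protein cannot raise that score, so both cultures can score alike. Therefore, measure mean pixel value minus background at identical, unsaturated settings, plus spot number, size and brightness. Expect several small uninduced spots versus one induced focus roughly tenfold brighter. Renewed growth should clear the former in about 12 hours, whereas persistence at 18 suggests aggregation, even under mild induction. Evidence is limited, so rehearse with your fusion.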